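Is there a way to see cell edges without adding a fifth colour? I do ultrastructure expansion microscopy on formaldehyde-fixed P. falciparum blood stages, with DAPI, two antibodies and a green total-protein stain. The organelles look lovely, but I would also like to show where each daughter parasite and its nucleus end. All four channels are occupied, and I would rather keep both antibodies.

Try changing the buffer for your green stain. If it is DyLight 488 NHS ester, making it up in 3% BSA/PBS shifts the pattern towards the host membrane, parasite plasma membrane and nuclear envelope. Prominent organelles are what you get from plain PBS, the natural choice for a dye that reacts with amines.

Block and apply primaries as usual. Wash, then incubate for 2.5 hours at room temperature, away from light, in 3% BSA/PBS containing 10 µg/mL ester, your secondaries and DAPI. Wash three times in PBS-Tween and re-expand. BSA must be present alongside the dye, even though you have already blocked.

In segmented schizonts, you can also subtract the green image from DAPI to make touching nuclei easier to segment in 3D.

This rests on limited, qualitative evidence with that particular dye, and it doesn't establish lipid labelling. Split one gel between the two buffers and see which gives clearer edges, ignoring overall brightness. Keep using PBS on separate pieces for your organelle pictures, and note which is which.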